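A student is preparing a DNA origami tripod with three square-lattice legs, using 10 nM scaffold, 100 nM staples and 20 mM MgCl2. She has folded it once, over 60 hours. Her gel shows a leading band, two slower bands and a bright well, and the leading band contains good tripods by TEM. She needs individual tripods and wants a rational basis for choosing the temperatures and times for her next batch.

Start from how the mixture scatters light. For small particles, intensity follows I ∝ Σ nM², where n is number concentration and M is mass. Free staples are tiny and contribute little. Folding roughly doubles each scaffold's mass, predicting up to a fourfold rise, although finite size and background reduce this to perhaps two- or threefold.

At fixed temperature, a climbing signal therefore tracks folding, and a plateau marks the useful dwell. Folding can take just 1–4 hours across a few degrees. The rest of her 60 hours would then mainly give finished tripods opportunities to associate.

She should record scattering in a fluorometer with both wavelengths at 350 nm, denaturing at 67 °C and cooling one degree per 30 minutes. Steps with large rises get 10–30 minutes if they plateau, or about an hour if still climbing. Her program becomes 15 minutes at 67 °C, those steps, and immediate cooling to 4 °C.

The formula also shows that aggregation raises intensity. Since the benefit is established only qualitatively, she must check by gel and TEM.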